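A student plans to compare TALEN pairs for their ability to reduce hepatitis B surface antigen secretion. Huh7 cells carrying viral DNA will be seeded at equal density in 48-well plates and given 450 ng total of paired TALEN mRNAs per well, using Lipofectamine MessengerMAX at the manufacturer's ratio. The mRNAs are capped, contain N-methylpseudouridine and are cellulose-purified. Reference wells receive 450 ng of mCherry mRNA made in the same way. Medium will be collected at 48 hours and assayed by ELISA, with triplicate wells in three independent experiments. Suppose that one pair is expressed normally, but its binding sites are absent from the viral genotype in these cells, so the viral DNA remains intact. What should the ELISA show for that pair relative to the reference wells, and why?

The reference wells receive the same mass of identically prepared mRNA, so both groups share any stress from the lipid or RNA, and the modified nucleoside and cellulose purification keep innate immune activation low. Could the nuclease protein itself harm enough cells to lower secretion? That would require extensive off-target cutting, which is unlikely during brief expression because FokI cuts efficiently only when two TALENs bind at correctly spaced sites.

The ELISA should therefore show about the same surface antigen level as the mCherry wells, near 100% within replicate variation. With no binding sites, the pair neither cuts nor blocks the viral DNA, so transcription and antigen secretion continue normally.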